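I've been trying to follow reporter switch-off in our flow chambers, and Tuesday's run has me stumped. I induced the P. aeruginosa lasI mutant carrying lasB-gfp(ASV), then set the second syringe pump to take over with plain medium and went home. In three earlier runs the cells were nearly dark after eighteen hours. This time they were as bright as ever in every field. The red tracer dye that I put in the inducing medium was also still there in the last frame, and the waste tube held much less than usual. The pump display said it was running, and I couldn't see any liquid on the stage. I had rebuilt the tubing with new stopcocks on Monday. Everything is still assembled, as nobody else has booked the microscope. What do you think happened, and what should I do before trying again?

Most likely a new stopcock was closed to the second pump. The lingering dye and low waste volume indicate that washout failed, so the cells stayed induced.

Before dismantling anything, photograph the handles and check the second syringe.

- If it is nearly full and pressurised, look for a closed port or kink. Release the pressure away from the chamber first, or the surge could strip your cells.
- If it is full and slack, check the pusher engagement, rate and diameter setting.
- If it has emptied, look for an off-stage leak or backflow into the first syringe.

Once it is fixed, rehearse the changeover with dye, weigh the effluent to confirm the rate, and mark the correct handle positions. Next run, watch the dye clear before going home.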